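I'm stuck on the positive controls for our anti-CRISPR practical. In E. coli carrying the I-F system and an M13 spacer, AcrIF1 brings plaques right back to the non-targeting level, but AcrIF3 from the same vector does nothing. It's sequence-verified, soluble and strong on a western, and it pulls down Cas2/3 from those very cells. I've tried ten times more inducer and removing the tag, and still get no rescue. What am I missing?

Your AcrIF3 is probably working, because in type I-F, Csy binding alone can be enough to stop M13. AcrIF1 prevents the Csy complex from binding DNA, so it removes every effect of targeting. AcrIF3 only prevents Cas2/3 recruitment, leaving Csy on the protospacer. That would explain why more inducer and removing the tag changed nothing.

The quickest test is to plaque M13 on cells with Csy and the same spacer but no Cas2/3, or a nuclease-dead version. Spot tenfold phage dilutions alongside the complete system and the non-targeting control. If protection persists without the nuclease, no amount of AcrIF3 will rescue it.

In that case, these are your options for the practical:

- Switch to a transformation assay, comparing multicopy target and non-target plasmids, with the protospacer well away from the origin and resistance gene. Efficient plasmid interference needs Cas2/3, so both Acrs should raise colony counts. Express them before introducing the target. Csy alone can partly interfere here too, so include a Csy-only strain and check that it gives clearly more colonies than the complete system. Expect AcrIF3 to restore counts to that baseline, and AcrIF1 to the non-target level.
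- Keep the current strains and use AcrIF1 as your positive control if time is short. With the strain lacking Cas2/3 included, AcrIF3 makes a good exercise in working out which step each inhibitor blocks.
- Move the target, though this is a long shot, since it's unclear how binding stops M13 and even a neutral insert in M13mp18 can be enough. Try two or three spacers with valid PAMs, covering both strands, and keep one only if protection needs active Cas2/3. Check that they don't match the host or its F′, especially around lac.

If removing Cas2/3 does restore plaques, the likelier explanation becomes incomplete inhibition, since a pull-down shows that some Cas2/3 is bound but not that all of it is. Lower Cas2/3 expression, and induce AcrIF3 well before infection, keeping inducer in both agar layers.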